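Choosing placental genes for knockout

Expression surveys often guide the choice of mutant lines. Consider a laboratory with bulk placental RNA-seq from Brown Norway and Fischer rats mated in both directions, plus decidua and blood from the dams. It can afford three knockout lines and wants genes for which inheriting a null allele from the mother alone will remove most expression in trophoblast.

The plan works only if trophoblast itself favors the maternal copy. Ranking genes by corrected maternal bias cannot establish this. Dissection carries along the narrow layer of the dam's cells that touches invading trophoblast. That layer makes up little of the decidual reference, so its characteristic genes escape correction. They can top the ranking in both crosses while showing no enrichment in decidua or blood.

Begin with a provisional screen. For every autosomal gene, subtract the Fischer allele's share when paternally inherited from its share when maternally inherited. Divide expression in genotype-matched decidua by placental expression to obtain r. Fit bias ≈ c × r across presumed biallelic genes to estimate the contamination c, and then deduct c × r throughout.

Next, demand a significant, reproducible absolute bias of 0.4 or more. Discard genes whose r exceeds 3, along with blood-enriched novel candidates. Recalculate novel maternal hits using the largest contamination estimate and a tougher threshold, such as 0.7. Set the survivors beside established imprinted genes. A heavy maternal excess with little nearby parent-specific methylation suggests leftover contamination, though methylation-independent imprinting exists.

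The final two steps should decide the spending. First, map each transcript on sections that retain the maternal border, or consult spatial single-cell data. If maternal border cells express it, the bulk ratio cannot be interpreted, whether or not trophoblast also does. Second, measure allelic expression in cultured trophoblast, in cells genotyped as fetal, or in placentas carried by genetically distinguishable embryo recipients.

Commit a line only after fetal bias is confirmed. A biallelic gene would keep an active paternal copy in the mutant and defeat the design. Record untested candidates as maternally biased in tissue, with interface expression and imprinting both possible and trophoblast usage unknown. This concern does not explain paternal bias, and maternal expression of X-linked genes is normal in rat trophoblast.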